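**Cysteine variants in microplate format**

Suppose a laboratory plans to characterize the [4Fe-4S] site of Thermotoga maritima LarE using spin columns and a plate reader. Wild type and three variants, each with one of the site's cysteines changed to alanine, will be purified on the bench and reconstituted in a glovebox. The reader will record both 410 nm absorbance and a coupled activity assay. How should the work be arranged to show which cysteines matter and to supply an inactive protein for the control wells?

Take the first spectra straight after aerobic purification, when single variants have about half the wild-type A410/A280. After reconstitution they show nearly normal absorbance and about two-thirds of the coupled-assay signal. A plate read only then could lead you to dismiss real ligands.

1. Purify all proteins identically, matching air exposure because even wild type loses absorbance in air.
2. Immediately measure blank-corrected A410/A280 at 100 μM protein in a UV-transparent plate, using equal volumes that keep both readings in range.
3. Reconstitute in parallel under anoxic conditions with DTT, excess iron and a sulfur source. Desalt and read again.
4. Keeping the proteins anoxic, assay each variant beside a wild-type dilution series and no-enzyme wells. The response is nonlinear, so convert signals to equivalent amounts of wild type.
5. Where clear activity remains, make the three doubles and the triple. Expect greatly reduced activity from the doubles and almost none from the triple.

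Check that the triple folds, and reconstitute it to measure the absorbance that appears without the three cysteines. If it is folded and assays near the blank, put it in the control wells.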